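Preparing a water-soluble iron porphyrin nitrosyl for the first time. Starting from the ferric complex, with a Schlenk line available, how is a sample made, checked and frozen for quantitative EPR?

I would reduce with dithionite and add NO from a NONOate. Prepare 1 mL of 0.5 mM porphyrin in 100 mM phosphate, pH 7, with 20 to 30% glycerol to limit aggregation on freezing. Degas with three freeze-pump-thaw cycles and leave under argon. By gastight syringe, add 2 to 5 equivalents of fresh anaerobic dithionite, then about 3 equivalents of DEA NONOate in 10 mM NaOH. Allow 45 minutes at room temperature with little headspace.

Nitrite with excess dithionite is a cheaper alternative and convenient for nitrogen-15 labeling. NO gas, scrubbed through alkali in a fume hood, suits larger batches.

Check conversion in a sealed short-path cell against your own ferric and ferrous spectra, using the Q bands if the Soret is off scale. More donor should cause no further change. Transfer 250 µL to an argon-flushed 4 mm quartz tube and freeze slowly from the bottom up. Close off the argon supply first, because argon condenses in liquid nitrogen and can burst the tube on warming.

Start at 77 K, 1 mW and 2 to 3 G modulation, and check for saturation. Expect a signal between g = 2.0 and 2.1, with a three-line splitting if five-coordinate. Compare its double integral with 1 mM copper EDTA, matching tubes, fill heights and settings. Freeze a duplicate too.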